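How much does a specimen remember? I've been reading that Arabidopsis seedlings held for extra days in assay wells show fainter, delayed daily rhythms once recording starts. Nobody knows why, although confinement and age are both candidates.

Nematodes raised warm largely fail to make big stress granules in the gonad core during a later heat shock, possibly through acclimation, while cooler-reared worms make them readily. In neither case does standardising the test standardise the subject.

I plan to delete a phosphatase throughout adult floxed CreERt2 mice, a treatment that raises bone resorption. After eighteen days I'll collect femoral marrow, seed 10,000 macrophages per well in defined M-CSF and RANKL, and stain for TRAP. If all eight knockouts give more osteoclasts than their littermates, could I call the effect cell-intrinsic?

My groups will also have led different lives before testing, and the consequences may persist. Those eighteen days are my equivalent of the wait or the warm rearing. Mutant surroundings could prime or enrich precursors in all eight mice, making a false claim look reproducible.

So I couldn't. Body-wide deletion can increase osteoclast formation in culture when deletion after isolation has no detectable effect, and carry-over may account for the whole increase.

Matching husbandry won't help when the mutation alters the surroundings. I'll split macrophages from tamoxifen-naive mice between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, confirm loss by immunoblot, and then include submaximal RANKL. My estimate will be the treatment difference in Cre-positive cells minus that in Cre-negative cells.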